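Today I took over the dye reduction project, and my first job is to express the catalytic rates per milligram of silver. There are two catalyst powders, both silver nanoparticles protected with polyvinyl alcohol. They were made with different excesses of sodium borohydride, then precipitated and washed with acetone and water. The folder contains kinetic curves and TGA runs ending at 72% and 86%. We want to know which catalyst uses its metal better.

A TGA residue arises from everything that cannot burn or evaporate. In these powders that could include sodium borate, formed from the reductant and thrown out of solution whenever acetone went in. More washes of that kind would not prove it gone. I must therefore read 72% and 86% as upper limits on silver.

Dividing by too much silver would make a catalyst look sluggish. I cannot expect the errors to cancel, since the batches received different amounts of borohydride. An error of ten or twenty percent seems possible and could reverse a close ranking, but the evidence is too sparse to borrow a correction.

So the essential job is a separate silver assay for each batch. I will weigh portions, dissolve the metal in nitric acid, and run atomic absorption. Then I will calculate activity as rate / (powder mass × measured silver fraction).

Wherever the assay falls below the residue, I will check sodium and boron. I will also look for hydrate water loss below about 200 °C, remembering that its absence would not clear either powder.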